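Anyone restoring a Leishmania gene would expect protein in the sand fly, having seen protein in culture and RNA in the insect. I read that it can still be undetectable there. Nobody knows why, but those preliminary checks plainly promise too much.

Protein freezing has a similar trap. A little soap-like additive stops light scattering from rising after thawing, although nearly all the protein has already aggregated. In both cases, meeting a lesser requirement gets mistaken for full success.

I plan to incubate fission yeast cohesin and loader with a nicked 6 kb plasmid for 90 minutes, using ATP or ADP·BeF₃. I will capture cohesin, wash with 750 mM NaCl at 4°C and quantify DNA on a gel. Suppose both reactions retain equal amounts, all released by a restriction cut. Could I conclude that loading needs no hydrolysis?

My gel band would be like the RNA or the flat trace, with ring entry as unmeasured as the protein in either case. The particular fact I need is that, without hydrolysis, cohesin and loader already encircle DNA in a separate channel. It withstands cold salt and lets cut DNA slide out. The whole analog signal could be this intermediate, so the conclusion wouldn't follow.

I'll divide the washed beads, keeping half on ice and giving half 60 minutes at 32°C, both in 750 mM NaCl without nucleotide. Warming removes the intermediate while ATP-loaded cohesin holds. Only DNA that survives above the no-nucleotide background, and is then released by cutting, will count as loaded.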